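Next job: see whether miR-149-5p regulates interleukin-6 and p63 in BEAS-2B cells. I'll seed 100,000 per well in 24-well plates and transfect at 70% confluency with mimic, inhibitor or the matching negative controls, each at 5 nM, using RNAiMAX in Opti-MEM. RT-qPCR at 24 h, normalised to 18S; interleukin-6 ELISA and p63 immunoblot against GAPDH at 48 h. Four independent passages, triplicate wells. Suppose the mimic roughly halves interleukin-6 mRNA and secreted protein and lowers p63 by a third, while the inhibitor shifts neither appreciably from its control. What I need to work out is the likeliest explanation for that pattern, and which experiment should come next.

The most tempting wrong conclusion would be that the inhibitor's silence disproves regulation. Its negative control cannot show whether endogenous miR-149-5p was ever neutralised. A mimic can raise a scarce microRNA by orders of magnitude, whereas an inhibitor can only remove repression already present. If the native microRNA represses these genes by just 10%, even complete inhibition raises them by only about 11%, which is easily missed. Low basal activity would therefore produce exactly this pattern.

Underdosing is the main alternative, since inhibitors are often used at 25–100 nM. However, 5 nM can neutralise a modestly expressed microRNA, and the mimic's effect suggests that delivery works. Incomplete inhibition remains plausible, but matters only if there is substantial repression to relieve.

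The opposite error would be calling both genes direct targets. Excess mimic can act through weak sites or upstream regulators, which a scrambled control cannot reveal. General toxicity is less likely at 5 nM, and cell loss alone would not halve 18S-normalised mRNA.

The likeliest reading is that added miR-149-5p lowers interleukin-6 and p63, directly or indirectly, while resting BEAS-2B cells have too little active miR-149-5p for its inhibition to matter. The next experiment should be a luciferase sensor with perfectly complementary sites, compared with a mutated sensor, across roughly 5–50 nM inhibitor and with mimic as a positive control. Little basal repression would confirm this reading, while repression relieved only at higher doses would indicate underdosing. Wild-type and seed-mutant IL6 and TP63 3′UTR reporters can then test directness.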